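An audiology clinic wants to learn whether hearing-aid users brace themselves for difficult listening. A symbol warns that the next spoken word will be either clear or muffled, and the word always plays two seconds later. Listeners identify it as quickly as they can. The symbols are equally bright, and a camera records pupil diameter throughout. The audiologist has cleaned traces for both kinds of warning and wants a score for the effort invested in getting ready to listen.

**1. The usual first attempt is to subtract pre-warning diameter from the average just before the word. Why might this disappoint?**

Listeners can predict when the word will come and may gear up only as it approaches. Since the pupil reacts with a delay, the two traces can be rising at different speeds while still having nearly the same height. The early baseline probably contributes noise as well.

**2. Which score should the audiologist use?**

She should use dilation rate, Σ(t − mean t)(p − mean p) / Σ(t − mean t)², where p is diameter and t is seconds from word onset. The fit covers about −0.7 to +0.3 seconds, ending before processing of the word noticeably affects the pupil. She first fixes the start at the final upturn of all trials combined, then scores each listener's two condition averages. A steeper rise after the muffled warning suggests extra preparation.

**3. How can she tell whether the score suits her task?**

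The interval is not established for listening tests. She should verify that the rise is approximately linear and that small boundary changes preserve the effect's direction. She should also report size, which can reveal preparation in simpler tasks.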